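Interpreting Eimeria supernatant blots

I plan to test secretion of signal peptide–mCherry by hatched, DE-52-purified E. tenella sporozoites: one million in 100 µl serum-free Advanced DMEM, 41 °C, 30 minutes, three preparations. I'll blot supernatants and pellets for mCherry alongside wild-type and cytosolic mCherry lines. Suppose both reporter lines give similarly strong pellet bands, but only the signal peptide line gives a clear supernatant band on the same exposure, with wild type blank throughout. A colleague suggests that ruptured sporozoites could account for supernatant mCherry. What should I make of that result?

Some sporozoites will surely be damaged by hatching, purification and pelleting, so I want to know how much mCherry that could release. Suppose, roughly, that a clear supernatant band represents 5–10% of the pellet's content. Rupture would then have to empty about 50,000 to 100,000 of the million parasites. The cytosolic line holds a similar amount of reporter, freely soluble and ready to escape, so that much rupture should give it a clear band too. On the same exposure, it doesn't.

Could the signal peptide line be unusually fragile? If the blot detects roughly 1–2% release, that line would need to rupture several times more often than the control under identical handling. That is possible, but nothing here suggests it. Its reporter is also held within secretory compartments, so mild damage should release it less readily than cytosolic mCherry.

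I also wonder whether the incubation itself is too harsh or too short. At roughly 50 femtolitres each, a million sporozoites occupy about 0.05 µl, or one two-thousandth of the medium. They will not exhaust its glucose or buffering in 30 minutes, and 41 °C is their host's normal temperature. Secretory transport takes minutes to tens of minutes, and the pathway already contains reporter when the incubation starts. Slow mCherry maturation is irrelevant because the blot detects protein whether or not it fluoresces.

I would read the result as signal peptide-dependent secretion of mCherry, assuming matched loading between lines. The blank wild type establishes that the band is the reporter, and the cytosolic line answers the colleague's objection by showing that rupture contributes too little to explain it. The blot does not identify which secretory route is used, but the conclusion that the protein is secreted stands.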